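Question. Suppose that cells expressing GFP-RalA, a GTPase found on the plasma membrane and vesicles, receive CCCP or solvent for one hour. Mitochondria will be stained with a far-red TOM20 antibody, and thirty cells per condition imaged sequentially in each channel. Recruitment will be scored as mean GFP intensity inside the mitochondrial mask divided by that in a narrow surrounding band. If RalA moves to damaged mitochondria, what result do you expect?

Model answer. Depolarization can strip mitochondria of potential-dependent dyes, but this mask comes from an antibody and will survive.

More important, the score demands both that the protein arrive and that it occupy its target's pixels. Whenever a measurement adds a condition of its own, real events that fail it go uncounted. In BioID, an enzyme marks neighbouring proteins with biotin, yet a true neighbour stays faint if it accepts the mark poorly, possibly for lack of exposed lysines.

Here the uncounted neighbour is RalA, which after CCCP tends to gather in puncta beside mitochondria. These add little to the numerator and fall in the band that supplies the denominator. The ratio may therefore stay flat or drop, so that recruitment reads as depletion.

Draw intensity profiles across mitochondria in each condition. If the channel peaks are offset, replace the ratio with a proximity measure for both groups, such as the distance from each punctum to the nearest mitochondrion. Because depolarized mitochondria crowd around the nucleus, compare those distances with the distances of puncta randomly repositioned within the same region. Real recruitment should leave the observed puncta closer than the shuffled ones.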